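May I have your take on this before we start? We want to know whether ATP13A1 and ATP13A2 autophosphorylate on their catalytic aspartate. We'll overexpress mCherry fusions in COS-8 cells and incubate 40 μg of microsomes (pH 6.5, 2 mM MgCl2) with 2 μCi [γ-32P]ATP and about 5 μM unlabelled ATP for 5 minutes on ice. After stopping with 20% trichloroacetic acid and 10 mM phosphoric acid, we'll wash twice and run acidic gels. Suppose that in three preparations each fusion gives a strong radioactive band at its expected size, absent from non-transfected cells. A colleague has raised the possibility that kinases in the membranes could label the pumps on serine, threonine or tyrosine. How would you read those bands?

Let's follow the label through the tube. We have magnesium, labelled ATP and crude membranes, so kinases could act, and phosphoserine, phosphothreonine and phosphotyrosine would all survive our acid steps. The acidic gel preserves aspartyl phosphate but doesn't select for it. Untransfected cells don't settle this either, because they lack the overexpressed substrate.

How much could kinases contribute, though? We are on ice, at pH 6.5, with 5 μM ATP, below the Km of most kinases, and preparing microsomes has removed much of the soluble kinase. A P-type pump transfers phosphate within its own active site and typically does so in seconds under these conditions. To mimic that, dilute, cold kinases would have to label a substantial share of two different proteins in five minutes. We might get a faint contribution, but strong bands on both are unlikely to arise that way.

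Next, could we just be carrying bound ATP through? Trichloroacetic acid unfolds the pumps and releases nucleotide, phosphoric acid dilutes out adsorbed radioactive phosphate, and the washes and SDS gel separate what remains. Those steps also stop turnover and protect the acyl phosphate. Heating or alkaline buffer would destroy it, so we keep the samples unboiled and acidic, but such losses would only weaken a band. The mCherry tag has no phosphotransfer activity, and it helpfully puts our fusions at roughly 160 kDa, well clear of endogenous SERCA near 110 kDa.

So we would read the bands as autophosphorylation of ATP13A1 and ATP13A2, most likely on the conserved DKTGT aspartate, and we can go ahead as planned. To make the assignment explicit, we can treat a parallel pellet with hydroxylamine, which should strip the acyl phosphate while sparing kinase products, and test aspartate-to-asparagine mutants, which should lose the band. We would expect both to confirm the reading.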